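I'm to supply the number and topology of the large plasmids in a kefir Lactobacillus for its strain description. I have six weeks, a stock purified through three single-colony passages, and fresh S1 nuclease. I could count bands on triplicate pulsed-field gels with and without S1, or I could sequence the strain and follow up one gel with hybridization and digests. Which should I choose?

A mixed culture would be most people's first worry, but three rounds of colony purification make that unlikely.

What bothers me is that the first option measures one property three times. If two things coincide in that property, they will coincide in every replicate. I remember this from assays of the protein LC3B, where a soluble intermediate can run with the lipid-attached product and inflate its band. Telling them apart takes another property, namely whether they pellet with membranes.

What could coincide in my lanes? A linear plasmid enters the gel unaided. A large circle may stay in the well until S1 opens it, and if their lengths are close, it will then settle on the same spot. I'd see one band in each lane and confidently leave a whole replicon out of the description. I couldn't even trust "linear", because some circles band without treatment.

Since an unchanged band gives only a lower limit, I'll take the second route. I'll investigate every unplaced contig, design a unique probe for each replicon and check for cross-hybridization. The blot must include both wells, so that I can see a retained circle's signal pass from well to band with S1. Finally, I'll cut each plasmid once, well inside any putative ends, looking for one full-length fragment if it is circular and two shorter ones if it is linear.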